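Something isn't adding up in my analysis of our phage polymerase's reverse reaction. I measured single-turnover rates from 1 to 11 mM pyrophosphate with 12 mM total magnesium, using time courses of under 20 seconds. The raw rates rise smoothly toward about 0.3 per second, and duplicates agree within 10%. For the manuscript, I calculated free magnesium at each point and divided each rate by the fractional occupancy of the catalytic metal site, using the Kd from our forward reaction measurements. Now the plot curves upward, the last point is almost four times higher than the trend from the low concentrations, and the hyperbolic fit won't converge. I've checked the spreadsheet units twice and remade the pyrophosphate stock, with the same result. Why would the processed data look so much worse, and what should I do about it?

Your correction is almost certainly creating the upturn. At 11 mM PPi, nearly all of the 12 mM magnesium is chelated, so calculated occupancy is low and you are dividing by a small, very uncertain number. Smooth raw rates, good duplicates and the same result with fresh stock all point away from a bench problem.

The likeliest fault is assuming that rate is proportional to metal occupancy. If reverse chemistry is much faster than another step, such as nucleotide release, moderately slowing it changes little. Rates can then stay hyperbolic with PPi nearly equal to total magnesium, and you are correcting for a loss of activity that hardly occurs. The borrowed Kd is also suspect, since it describes metal binding with a dNTP present and may include steps other than binding. The other candidate is the free magnesium calculation, which is very sensitive near equal concentrations to pH, ionic strength and whether you include Mg2PPi. Try varying the Kd and binding constants threefold, and total magnesium by 5%. If the last point swings widely, the correction cannot support a fit.

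Whether your enzyme tolerates low free magnesium needs checking, so repeat 11 mM PPi with 12, 14 and 16 mM total magnesium. Your correction predicts a substantial rise in raw rate, so unchanged rates would rule it out. A rise would mean the plateau partly reflects magnesium depletion, and you should repeat the series at constant free magnesium, around 2 mM. Keep PPi and magnesium in separate solutions until the start. Precipitation takes roughly 30 seconds, so your time courses probably beat it, but time the haze in mock mixtures, since it could hide a real increase.

For the manuscript, fit the uncorrected rates and report an apparent maximum rate and half-saturation concentration at 12 mM total magnesium, with calculated free magnesium listed for each point. Refit using only points up to about 6 mM to see whether the parameters hold. If they do, say so. Wider errors alone are expected, since the high points define the plateau. If the values clearly shift, report the low-concentration slope until you have tested for depletion. Should a reviewer want an occupancy correction, measure the magnesium dependence in the reverse direction itself.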